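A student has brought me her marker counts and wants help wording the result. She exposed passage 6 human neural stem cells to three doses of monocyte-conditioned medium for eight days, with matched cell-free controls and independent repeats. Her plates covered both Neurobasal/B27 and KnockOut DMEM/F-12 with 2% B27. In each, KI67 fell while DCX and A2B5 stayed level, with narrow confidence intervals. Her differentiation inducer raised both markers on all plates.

Flat markers would worry me if they came only from Neurobasal/B27, which can hide differentiation, or from heavily passaged cells, which can lose their glial response. Her early-passage cells gave the same answer in KnockOut DMEM/F-12 with B27, and they responded to the inducer, so the straightforward reading stands. We will report the estimates and intervals, and write that the conditioned medium reduced proliferation without detectably changing early neuronal or glial markers in this line over eight days. She can go ahead and draft it.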